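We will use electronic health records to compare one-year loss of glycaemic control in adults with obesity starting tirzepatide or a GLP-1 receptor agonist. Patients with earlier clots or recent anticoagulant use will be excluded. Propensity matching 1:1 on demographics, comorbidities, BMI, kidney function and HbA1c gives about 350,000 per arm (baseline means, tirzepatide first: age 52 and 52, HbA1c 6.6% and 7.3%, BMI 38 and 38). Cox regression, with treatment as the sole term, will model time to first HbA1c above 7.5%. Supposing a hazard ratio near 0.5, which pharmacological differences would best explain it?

Before reaching for pharmacology, I want to check what this model assumes. A treatment-only comparison suits randomised groups, which start at the same risk, and matching is meant to imitate that. Here age and BMI balance, but HbA1c is 6.6% against 7.3%, so matching has failed on the very variable that defines the outcome.

One arm starts, on average, 0.9 points below the threshold and the other only 0.2 below. Could that alone halve the hazard? If I assume a roughly normal spread with a standard deviation of 1.3 points, about 24% and 44% would lie above 7.5% with no drug difference. Treated as cumulative event risks, those give a hazard ratio near 0.5. That is crude, since HbA1c is skewed and both treatments lower it, but the imbalance is clearly large enough. It also suggests that the comparator arm has more established diabetes, including people already above the threshold. Having 350,000 per arm does nothing to shrink this bias.

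Tirzepatide does add GIP receptor agonism and generally lowers glucose and weight more, so some real advantage is plausible, but I can't extract its size from this estimate.

I therefore wouldn't attribute the 0.5 to pharmacology, because baseline HbA1c could explain much or all of it. I would exclude patients already above 7.5%, rematch within diabetes status and narrow HbA1c bands, balance other glucose-lowering drugs, and adjust flexibly for baseline HbA1c in the Cox model. I expect the ratio to move substantially towards 1, and only what remains needs a mechanism.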